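Living cells react to being prepared, and we can mistake the reaction for their nature. Cut a piece of chick retina with corners, and you tend to start a wave of depolarisation, probably through slight injury. The wave can suppress light responses across the piece, so good tissue looks unresponsive.

Or take BeHAPe cells, a human line used for electrical recording. Ordinary pipetting and fresh medium make their membranes blister, so an electrode seals poorly. The fragility probably comes from a stray mutation. In both cases, routine handling changes the specimen before measurement begins.

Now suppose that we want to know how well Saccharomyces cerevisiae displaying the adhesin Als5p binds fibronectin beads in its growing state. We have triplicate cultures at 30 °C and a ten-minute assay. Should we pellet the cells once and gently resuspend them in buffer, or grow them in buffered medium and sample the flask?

Notice that the first route applies force just before we ask what is normal. Anything that senses force may then report on our treatment of it. The spin and resuspension are our scissors and pipette, and the responsive part is Als5p, which probably clusters into strongly binding patches. You couldn't guess the direction from the retina, though. Here performance improves, so we would overrate the culture's stickiness.

A single pelleting with gentle resuspension can raise initial binding about 1.7-fold, without any vortexing. So take the second route. Grow the yeast in synthetic medium with 50 mM MOPS at pH 5.5, swirl, and slowly pipette 1 mL into each assay tube. If you ever need a buffer exchange, first show that the transfer leaves binding equal to that of cells that were never centrifuged.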